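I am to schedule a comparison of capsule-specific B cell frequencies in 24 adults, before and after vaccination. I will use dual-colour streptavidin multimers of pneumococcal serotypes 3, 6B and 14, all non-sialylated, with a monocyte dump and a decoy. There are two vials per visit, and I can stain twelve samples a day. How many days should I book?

The booking depends on whether one tube per sample gives a trustworthy count. I am defining cells by what sticks to them, and a second means of attachment would add impostors. Group B Streptococcus multimers have this trouble, apparently because Siglec receptors on some B cells bind their sialic acid. They call for 10 µg/mL anti-Siglec-9 beforehand, plus strict two-colour gating.

That route requires sialic acid, which my three capsules lack, and such pneumococcal probes work without Siglec blocking. I'll stain as usual at about 5 µg/mL and count each serotype by its colour pair. Forty-eight samples means four days, with each donor's two visits run together.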